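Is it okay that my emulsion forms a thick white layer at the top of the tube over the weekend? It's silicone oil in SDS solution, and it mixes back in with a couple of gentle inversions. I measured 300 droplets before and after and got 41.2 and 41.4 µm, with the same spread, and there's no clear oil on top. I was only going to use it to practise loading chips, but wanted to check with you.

Yes, that's fine, and you can go ahead and use it. The white layer is ordinary creaming: the silicone oil is slightly less dense than the SDS solution, so droplets of this size float up and pack together while the surfactant keeps them separate. Easy remixing, an unchanged spread and no clear oil all show that the emulsion has held up, and the difference between 41.2 and 41.4 µm is negligible.

It will keep creaming while you practise, so a few habits will make loading easier:

1. Invert the tube gently just before taking each sample. Avoid shaking or vortexing, because SDS foams readily and bubbles are awkward to clear from a chip.

2. Fill the chip and tubing with the same SDS solution first. This wets the walls and pushes out the air without diluting the surfactant around your droplets.

3. Draw up the emulsion slowly, and make connections with a small bead of liquid at each end so that you don't trap air.

4. Load small amounts and keep the tubing short. Droplets also rise inside a syringe or reservoir, so the concentration reaching the chip can change within minutes. Remix if the supply thins out.

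5. Start at a low flow rate and watch the inlet, increasing it gradually once droplets are entering smoothly.

If you want to practise with densely packed droplets, the creaming is useful. Pipette straight from the white layer, or stand the filled syringe with its tip upwards so that the cream goes in first. For well separated droplets, use the remixed emulsion and dilute it with your SDS solution as needed.

Between sessions, keep the tube capped at room temperature, since SDS can crystallise in the fridge. The batch should remain good for practice as long as it remixes easily and shows no free oil or noticeably larger droplets.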